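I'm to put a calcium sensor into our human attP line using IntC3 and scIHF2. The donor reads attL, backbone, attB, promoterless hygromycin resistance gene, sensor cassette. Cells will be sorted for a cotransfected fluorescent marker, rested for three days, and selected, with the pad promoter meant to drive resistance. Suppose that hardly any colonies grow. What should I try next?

Poor delivery is the obvious worry, but sorting means I'll be selecting cells that took up DNA.

More troubling is that my selection is designed around one arrangement, while the donor has two sites at which it could open. A selection that rewards only one product can destroy the others before anyone sees them. Entry at attB would put my resistance gene beside the promoter, whereas entry at attL would put the backbone between them. I could be killing targeted cells and blaming the enzyme.

In fact, on the limited evidence available, IntC3 favours attP × attL and keeps the whole plasmid, for reasons unknown. My working map should read pad promoter, attP, backbone, attB, resistance gene, sensor, attL, pad reporter.

So I'll give the marker its own promoter and screen the promoter–backbone and sensor–reporter junctions, alongside reactions for attB entry and a backbone-free insert. I'll subclone positives and sequence both ends. If we must keep the promoter trap, I'll delete attL from the donor instead.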